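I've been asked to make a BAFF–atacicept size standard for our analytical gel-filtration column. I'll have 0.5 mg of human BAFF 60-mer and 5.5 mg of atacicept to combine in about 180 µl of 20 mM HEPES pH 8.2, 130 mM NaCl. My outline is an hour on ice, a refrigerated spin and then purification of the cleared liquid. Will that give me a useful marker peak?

That outline would give me mostly free atacicept. At these concentrations the complex comes out of solution on ice, so the pellet is the part I need. However ruined it looks, it dissolves again at room temperature. I'll set the supernatant aside, take up the pellet in the same buffer at room temperature and run the column at that temperature, collecting the peak before free atacicept. Once negative staining shows single coated particles in that peak, I'll use it as the standard and label the tube "Keep off ice."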